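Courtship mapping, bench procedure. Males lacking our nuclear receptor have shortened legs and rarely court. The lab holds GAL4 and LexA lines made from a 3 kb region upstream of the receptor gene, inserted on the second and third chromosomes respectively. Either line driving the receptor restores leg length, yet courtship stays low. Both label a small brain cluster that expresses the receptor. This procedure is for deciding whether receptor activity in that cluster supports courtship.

1. Film receptor-normal males carrying each driver alone, at the rescue copy number, alongside matched males without it. The upstream fragment could itself suppress courtship, and normal legs would not reveal that.
2. Suspect the fragment if both lines court poorly. It is retained across activators and chromosomes, so repeated rescue failure need not mean missing neurons.
3. Score rescued males against these driver-only males too. A construct that suppresses courtship can conceal an entire rescue.
4. Obtain a sparse driver from an unrelated gene, to reach the cluster without the fragment. Confirm overlap using an endogenous reporter, and confirm normal courtship with this driver alone.
5. Repeat rescue and knockdown with unchanged effectors and neither original driver. Full rescue and a matching knockdown defect implicate the new driver's cells. Check which express the receptor before crediting the cluster.
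6. Exclude intersections containing an interfering fragment from courtship conclusions, because they inherit its effect.

This problem is sparsely documented, so let step 1 decide. If courtship is normal there, examine coverage, timing, dose, isoform and background.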